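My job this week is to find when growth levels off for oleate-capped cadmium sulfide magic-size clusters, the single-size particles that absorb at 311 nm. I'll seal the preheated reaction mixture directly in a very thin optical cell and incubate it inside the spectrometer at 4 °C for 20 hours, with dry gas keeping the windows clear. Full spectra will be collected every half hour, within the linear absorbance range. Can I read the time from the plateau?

A spectrum identifies clusters as they are when it is taken. That matters for oleate-capped cadmium sulfide because isopropanol and toluene purification sometimes makes ordinary quantum dots, while temperature changes switch the clusters between two structures. Experience differs from lab to lab, so anyone isolating powder should compare spectra before and after handling. My sample, however, is never precipitated, dried or warmed, and unpurified mixtures stay free of detectable dots during this incubation. Each scan sees the very material I care about. I'll plot absorbance at 311 nm against time and read off the plateau.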